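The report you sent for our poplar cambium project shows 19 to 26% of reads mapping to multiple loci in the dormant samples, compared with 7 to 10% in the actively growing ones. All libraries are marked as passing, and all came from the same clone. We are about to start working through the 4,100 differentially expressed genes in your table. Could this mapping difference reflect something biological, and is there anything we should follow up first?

Yes, it could be biological. Dormant cambium can devote much of its transcription to a few duplicated gene families, such as bark storage proteins and dehydrins, whose reads map to several loci. The main alternative is more residual rRNA, since dormant tissue often yields relatively little mRNA. Using one clone rules out genotype, but passing QC doesn't distinguish these explanations.

Before working through the table, find out where the multimapping reads land. Measure the rRNA fraction in each library with SortMeRNA or BBDuk, check the organellar fraction, and list the loci attracting the most multimappers. Also compare RNA integrity and trimmed read lengths, because shorter fragments map less uniquely, and check whether the two groups were prepared in separate batches.

If rRNA explains the gap, check whether it reached your table. Some annotations list ribosomal DNA segments as ordinary genes, which could pass the usual filters as a block that looks induced in dormancy. I don't know whether yours does, so compare the transcripts with nuclear and organellar rRNA sequences, report any matches separately, and renormalize and retest without them. Beyond that, the main cost is usable depth, and the results should largely stand provided the dormant libraries retain enough assigned reads, roughly 15 to 20 million each. If gene families explain the gap, counting only unique reads will underestimate those genes. In that case, requantify with Salmon, rerun the comparison, and interpret nearly identical paralogs as groups.

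A total of 4,100 differentially expressed genes is plausible for dormancy versus growth. You can start with well-expressed genes that lack close paralogs, and expect cell cycle genes to be down in dormancy as a useful sanity check.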